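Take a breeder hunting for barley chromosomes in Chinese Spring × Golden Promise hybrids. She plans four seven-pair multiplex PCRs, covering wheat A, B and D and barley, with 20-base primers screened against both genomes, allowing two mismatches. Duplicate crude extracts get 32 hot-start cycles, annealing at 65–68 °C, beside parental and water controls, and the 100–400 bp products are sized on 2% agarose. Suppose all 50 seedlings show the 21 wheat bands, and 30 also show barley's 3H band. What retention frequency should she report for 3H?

The calculation is 30 divided by 50, provided that a band reliably indicates 3H and its absence reliably indicates loss.

False positives could arise if the barley primers amplified related wheat sequence. Screening against both genomes and hot-start annealing at 65–68 °C make that unlikely, and the Chinese Spring control tests it directly. Since every seedling carries the same wheat complement, such a product should also appear in all 50, which it does not.

False negatives could come from inhibitors in the crude extracts. However, all 21 wheat bands appear in every seedling, and in these hybrids each wheat chromosome is present once, as a retained 3H would be. The extracts therefore support amplification at the relevant copy number. The barley multiplex is a separate tube, but duplicates and the Golden Promise control make widespread unnoticed failure improbable.

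Finally, barley chromosomes can be eliminated unevenly or broken during early development. A band could thus come from a fragment or from only some cells, while an unsampled tiller might retain a chromosome missing from the tested leaf. This could alter the description of individual plants and merits cytology on those chosen for breeding, but nothing here suggests enough cases to overturn the screening estimate.

With controls behaving and duplicates agreeing, she should report 3H retention of 60% (30 of 50 seedlings, with a 95% confidence interval of roughly 46–73%), scored by a chromosome-specific PCR marker in the sampled tissue of recovered seedlings.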